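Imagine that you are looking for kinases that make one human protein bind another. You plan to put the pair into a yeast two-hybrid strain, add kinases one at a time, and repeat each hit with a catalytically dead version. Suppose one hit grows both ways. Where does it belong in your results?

Notice that the dead version has been tested only in yeast. Dead PAK5 supports growth there with estrogen receptor α and 14-3-3β, yet only active PAK5 boosts receptor phosphorylation and pull-down when overexpressed in human cells.

Your hit may or may not do likewise. You can check by expressing the substrate in mammalian cells with matched active or dead kinase, or neither. Compare phosphoprotein staining per amount of immunoprecipitated substrate and, separately, pull-down by the immobilized partner. Extra binding with active kinase means yeast missed something. Until then, file it as undetermined and keep it.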